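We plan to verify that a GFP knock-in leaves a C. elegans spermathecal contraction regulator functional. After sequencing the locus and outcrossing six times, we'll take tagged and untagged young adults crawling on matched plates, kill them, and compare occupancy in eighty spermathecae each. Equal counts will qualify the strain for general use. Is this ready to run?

Background mutations would be most people's worry, but six outcrosses make those unlikely to matter. I'd look instead at testing one possibly damaged part by whether the whole system delivers. Where other parts can share the load, damage goes unseen. Worms can still learn an odour with one neuron type silenced, for example, probably because other neurons step in.

In your animals, body contractions might clear embryos from a spermatheca weakened by the tag, and you would certify an impaired protein.

With RNAi, normal occupancy can coexist with failure of most transits under immobilization. For your tag that is only a suspicion, but film before clearing it. Put both strains on 5% agarose with 0.05 µm polystyrene beads and record ten first ovulations each, until exit or for 30 minutes. Untagged worms should almost always finish. Approve the strain only if failures and transit times also look normal.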